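Dear student,

Months after human neural progenitors are grafted into a mouse brain, some of the resulting neurons no longer glow, although antibodies still identify them as human. Anyone who records only from fluorescent cells misses them, and may underrate the graft's maturity. A population can bear a transgene's name without every member expressing it. Now consider your plan.

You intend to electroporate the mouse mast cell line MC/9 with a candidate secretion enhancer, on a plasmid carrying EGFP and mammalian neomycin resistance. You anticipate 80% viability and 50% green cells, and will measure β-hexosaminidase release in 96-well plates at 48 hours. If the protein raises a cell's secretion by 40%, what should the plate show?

Your culture, like the graft, will be a mixture described as one thing. Cells without an active construct behave as they always did, and averaging them in weakens any change. The electrophysiologist leaves the dark cells out, whereas you will unavoidably collect their enzyme. Expect an increase near 20%, which you might dismiss as noise. The graft calls for sampling the dark cells, but your assay calls for depleting them.

In the rat line RBL-2H3, 0.6 mg/ml G418 given from 24 to 48 hours after electroporation can lift the positive fraction from about half to nearly 90%, exposing otherwise faint effects on degranulation. Why it works so much faster than stable selection is unknown, so I can only suspect that it will help in MC/9.

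Pilot doses around 0.6 mg/ml over that window, counting survivors and the green fraction of live cells. If enrichment is good and selected controls still secrete normally, double your starting cells, select the empty vector alongside, and compare equal numbers of washed, viable survivors.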